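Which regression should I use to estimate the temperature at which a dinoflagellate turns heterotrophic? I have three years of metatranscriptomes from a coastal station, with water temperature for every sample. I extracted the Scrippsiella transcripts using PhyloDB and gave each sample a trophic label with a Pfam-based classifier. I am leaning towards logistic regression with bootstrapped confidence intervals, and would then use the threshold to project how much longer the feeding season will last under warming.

First find out whether your labels survive a change of database. Genes that PhyloDB cannot match look unexpressed, so the transition you are fitting might vanish with another reference, however narrow your bootstrap intervals. Rebin against EukProt with unchanged settings, reclassify, and compare labels by date. Then sum each bin's TPM by KEGG pathway to see whether photosynthesis declines relative to digestion and other catabolism. If both versions switch and the pathways fit, estimate a threshold from each. Otherwise, the threshold is unresolved. Calling it a feeding season still requires ingestion measurements.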